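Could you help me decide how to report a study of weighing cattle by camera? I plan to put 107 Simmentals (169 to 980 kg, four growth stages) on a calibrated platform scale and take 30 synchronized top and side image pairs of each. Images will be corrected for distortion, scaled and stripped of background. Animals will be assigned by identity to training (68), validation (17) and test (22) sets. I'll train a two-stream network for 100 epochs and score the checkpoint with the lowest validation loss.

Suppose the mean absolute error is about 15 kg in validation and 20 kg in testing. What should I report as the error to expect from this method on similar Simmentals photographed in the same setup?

Let's start with the job each set did. We used the 17 validation animals to choose among 100 checkpoints, so the winner partly benefits from suiting those particular cattle. Its 15 kg error is therefore likely to be optimistic. The 22 test animals played no part in that choice, and splitting by identity keeps their near-duplicate images out of training.

Next we ask how precise the test figure is. We have 660 image pairs, but only 22 independent animals. If absolute errors vary between animals with a standard deviation of roughly 15 kg, the standard error is about 3 kg, giving a rough 95% interval of 13 to 27 kg. A 5 kg gap between validation and testing is thus unremarkable and does not suggest a broken model.

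Could the mix of sizes mislead us? An error of 20 kg is about 12% of the lightest animal and 2% of the heaviest, and errors may grow with weight. The test set would need to be markedly skewed to change the headline, and nothing here suggests that. Showing its weight range and errors by stage lets readers judge.

We should report the test mean absolute error, about 20 kg, as the expected error for similar Simmentals in the same setup. We add a confidence interval obtained by resampling whole animals and state whether predictions were scored per image pair or averaged per animal. The 15 kg belongs in the report only as the validation score used for model selection.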